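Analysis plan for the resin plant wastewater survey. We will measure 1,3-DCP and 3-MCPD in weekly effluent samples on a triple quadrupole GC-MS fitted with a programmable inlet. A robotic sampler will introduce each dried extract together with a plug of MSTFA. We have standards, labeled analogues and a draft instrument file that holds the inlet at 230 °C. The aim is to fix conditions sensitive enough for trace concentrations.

Silylation in the inlet requires MSTFA to stay in the liner, and it boils near 130 °C. Holding 230 °C would probably drive it off prematurely, whatever the detector. We will therefore start at 60 °C and ramp to 250 °C at 2 °C/s, with 120 seconds splitless, expecting roughly half or more of the fully derivatized response. Our fallback is a constant 100 °C, which should give somewhat under half. Because experience varies among laboratories, we will check both against 230 °C, using absolute areas from four replicates each.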